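A psychologist would naturally assume that a mock interview which makes people brood once will do so again weeks later. Yet the second session can produce no extra brooding, possibly because the novelty has gone, even though hearts still race. One response to a familiar stress can disappear while others carry on.

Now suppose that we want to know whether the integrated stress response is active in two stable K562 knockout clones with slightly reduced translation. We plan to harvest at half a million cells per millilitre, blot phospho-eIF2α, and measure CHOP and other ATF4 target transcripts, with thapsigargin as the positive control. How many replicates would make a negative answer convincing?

Before counting, notice that this stress is no longer new, and that readouts of an old stress often fade, probably through adaptation. Our clones resemble the returning volunteers, and our markers the brooding score, although the mechanisms differ. Extra replicates could just make us more confident in a false negative.

Chronic, mild activation can leave all these markers apparently unchanged, and a huge thapsigargin signal doesn't establish sensitivity to a small one. The evidence, though thin, favours spending your replicates on ATF4 translation. Place a red fluorescent protein behind ATF4's upstream open reading frames, normalised to GFP from a second copy of the promoter. Include ISRIB, at 500 nM for 24 hours, and re-expression of the missing protein, both of which should reverse a real increase. Collect at least 5,000 cells per sample by flow on four separate days, divide each median red/GFP by that day's vehicle-treated parental value, and count days as your replicates.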